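To find which enzymes in a collection are active, biochemists offer each a compound that glows when cut. With fungal glutathione transferases, they normally add the helper molecule glutathione too. It accelerates some but makes others undetectable, probably by competing with the compound. What seems a neutral background for a test can thus decide who passes.

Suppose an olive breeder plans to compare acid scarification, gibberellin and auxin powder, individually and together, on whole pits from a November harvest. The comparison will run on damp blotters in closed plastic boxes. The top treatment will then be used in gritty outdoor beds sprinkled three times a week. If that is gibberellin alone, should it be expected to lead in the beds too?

Again there is a common background, and it disappears when the real work starts. Because candidates depend on it to different degrees, removing it can reshuffle them. The closed box, like glutathione, may help one entrant while suppressing another.

This happens with the stony seed of Cordia boissieri. Gibberellin alone excels in dishes yet is little better than nothing in soil, where acid, gibberellin and auxin together do far better. One untested explanation is that watering strips hormone from unscarified stones, while unbroken dampness makes powdered seed moldy. For olives this is grounds for suspicion only, but the breeder could lose valuable seedlings by assuming the lead will hold.

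No step should be abandoned for looking idle or harmful in a box before the combination has had its turn in the beds. Work out an acid time for olive pits, then scarify, neutralize and wash before soaking, leaving the powder until last. Under normal sprinkling, sow about 70 pits each for no treatment, every single treatment, acid plus gibberellin, and all three. Rank them by live seedlings per pit, waiting at least two months and until emergence levels off.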